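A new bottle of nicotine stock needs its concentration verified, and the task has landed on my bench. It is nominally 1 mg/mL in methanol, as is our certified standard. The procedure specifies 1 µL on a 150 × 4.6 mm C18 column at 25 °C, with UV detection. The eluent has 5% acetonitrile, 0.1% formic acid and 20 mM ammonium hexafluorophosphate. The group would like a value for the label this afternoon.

Do I need to get these solutions out of methanol first? Tiny injections can cause trouble when a polar base is held on the column by a dilute chaotropic counterion. At around 5 mM hexafluorophosphate, a single microliter of methanolic nicotine can give a distorted peak that varies from run to run. Our eluent contains 20 mM, which is enough to tolerate that volume. I can follow the procedure as written and inject both solutions directly.

I will equilibrate the column, run a blank and make the usual six or so suitability injections of the standard. I will look over their shapes and areas as I would on any column. Once they pass, I will inject the new stock in duplicate, with standards before and after it.

Within the procedure's linear range, the stock concentration equals the certified concentration multiplied by the mean stock area and divided by the mean standard area. That value goes on the label with today's date. There is no reason to spend the afternoon exchanging solvents or reducing the injection.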